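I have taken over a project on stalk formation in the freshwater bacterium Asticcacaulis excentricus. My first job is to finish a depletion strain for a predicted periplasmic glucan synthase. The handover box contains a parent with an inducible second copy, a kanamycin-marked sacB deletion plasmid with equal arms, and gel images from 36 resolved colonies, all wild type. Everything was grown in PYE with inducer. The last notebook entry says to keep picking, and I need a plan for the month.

Gels like these come from two events in succession: the plasmid loops out, and the resulting cell has to form a colony. Equal arms should make about half the products deletions, but they guarantee nothing about survival. The chance of no hits in n independent picks is (1−f)^n, so 36 blanks put the recovered frequency f below roughly 8%. More picking is a poor bet.

I suspect the medium. Caulobacter OpgH depletion strains should be made in M2G because construction can fail in PYE, despite normal growth there with inducer afterward. Glucans protect the envelope in dilute surroundings, so my target could share the problem. That is an extrapolation from thin evidence, and I will test it directly.

1. I will autoclave agar in water for 1.5% final, cool it, and add M2 salts (6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl), 0.3% glucose, 10 µM FeSO4-EDTA, and 0.5 mM each of MgSO4 and CaCl2. The broth omits agar.
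2. I will confirm that the parent grows on this, since it may need a vitamin supplement.
3. I will reintroduce the plasmid in parallel M2G and PYE attempts at 30°C, both always induced. Above all, the M2G cells must stay in M2G through recovery, integrant selection, outgrowth, counterselection and patching, as I cannot tell where losses occur.
4. I will initially allow three to five days per plate.
5. From each attempt, I will test about 24 sucrose-resistant, kanamycin-sensitive colonies using primers beyond the arms. Another blank sends me back to complementation and growth conditions.
6. Positives get spot dilutions and microscopy, with and without inducer, to establish whether they depend on it.

If only M2G delivers, I will use it for all later reporters too, however well the mutant grows in PYE. That would not prove an osmotic cause, because nutrients and growth rate also differ.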